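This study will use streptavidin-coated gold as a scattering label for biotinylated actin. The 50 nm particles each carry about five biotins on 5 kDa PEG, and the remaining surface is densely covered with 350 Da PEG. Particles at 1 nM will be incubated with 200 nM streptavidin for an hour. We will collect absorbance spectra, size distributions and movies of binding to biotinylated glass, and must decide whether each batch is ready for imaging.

We will use the standard excess-protein incubation and treat the available biotins as essentially saturated.

That assumption fails when a few ligands sit within a dense brush of chains as long as their own tethers. The ligands are then largely buried, association can slow to roughly 10²–10³ M⁻¹s⁻¹, and most particles can remain empty. Our background chains are 350 Da and our tethers are 5 kDa, so the biotin reaches far beyond the coating. There is no reason to redesign the surface or use micromolar protein.

Occupancy should follow f = 1 − exp(−kCt), where C is protein concentration and t is time. Even if attachment to a particle lowered k a hundredfold from its solution value of about 10⁷ M⁻¹s⁻¹, kCt would be about 70. Protein also exceeds biotin fortyfold, so depletion is negligible.

Each batch will go through the usual steps.

1. We will add the particles slowly to stirred streptavidin, which limits bridging, and incubate for the planned hour.
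2. We will pellet and resuspend the particles until free streptavidin is negligible, since it would compete for biotin on the actin.
3. We will determine particle concentration by absorbance and dilute every batch to the same working value.
4. We will compare spectra and size distributions with those of the starting particles to detect aggregation.
5. We will record binding to biotinylated glass alongside a control aliquot blocked with free biotin.
6. We will accept batches that remain dispersed and bind clearly above that control. A failure will prompt checks of the protein stock, the washes and the glass.

We will report loading as nominally up to five streptavidins per particle on average, stating that this figure comes from the biotin count. Accepted batches will go directly to imaging.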